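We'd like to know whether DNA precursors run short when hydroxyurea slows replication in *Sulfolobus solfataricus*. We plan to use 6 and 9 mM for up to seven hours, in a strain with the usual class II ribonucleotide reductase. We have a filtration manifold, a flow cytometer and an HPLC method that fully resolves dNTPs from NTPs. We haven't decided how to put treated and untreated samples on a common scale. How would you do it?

Abundant NTPs swamping the dNTP peaks would be the obvious fear, but your separation removes it. The harder issue is that one treatment may alter both the use of a resource and whatever you divide it by. Lower use tends to leave more behind, while an inflated divisor makes it look like less.

With your reductase probably still active, slower forks may leave surplus dNTPs. Dividing by biomass includes dead, emptied cells, and dividing by NTPs understates the pools if NTPs rise. Either could persuade you that supply has failed.

Plan for accumulation, with dATP, dGTP and dTTP up around two- to threefold against total NTPs, and dCTP down as much as twofold. Experience elsewhere is mixed, so let your own measurements decide.

Sample several times, adding the gentlest dose that slows replication, and record viability, intact cell number and DNA content. Filter about 3 × 10¹⁰ cells into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and quantify all eight nucleotides.

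Then look at summed NTPs per intact cell. If treatment leaves that unchanged, calculate each dNTP/ΣNTP ratio and divide by the untreated ratio. If it moves either way, compare dNTPs per intact cell. Report absolute amounts too, and infer restricted supply only if several dNTPs fall markedly on the scale you have validated.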